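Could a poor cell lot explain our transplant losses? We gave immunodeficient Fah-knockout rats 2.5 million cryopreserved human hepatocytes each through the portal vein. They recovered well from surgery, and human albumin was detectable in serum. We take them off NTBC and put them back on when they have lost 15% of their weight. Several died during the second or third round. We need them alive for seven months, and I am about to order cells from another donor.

**Best answer:** Change your NTBC timing before changing donors. A rat can have severe liver injury with little weight loss, and full withdrawal typically kills within a week or two, whereas mice last a month or more. Your rescue is probably arriving late. A tighter weight threshold still relies on the same unreliable signal, and a continuous low dose is also lethal within weeks.

Give your technicians dated water changes. With surgery as day 0:

- Keep the rats on 5 mg/L NTBC beforehand.
- On day −14, inject retrorsine at 30 mg/kg intraperitoneally to block host hepatocyte division.
- From day −7, alternate **7 days at 0.2 mg/L with 4 days at 5 mg/L** until the experiment ends.

Never stretch the low phase for a healthy-looking animal. At nine days, expect to lose about half. Continue using weight and clinical signs for early rescue and humane endpoints.

The supporting evidence is slim and does not separate timing from dose and retrorsine. Check survival, ALT, AST and fibrosis over repeated cycles in a few untransplanted rats before buying more cells.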